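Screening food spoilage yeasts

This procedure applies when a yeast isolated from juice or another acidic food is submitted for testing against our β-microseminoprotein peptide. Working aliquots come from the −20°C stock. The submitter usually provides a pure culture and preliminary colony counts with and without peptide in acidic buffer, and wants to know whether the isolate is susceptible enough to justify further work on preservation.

1. Prepare replicate, equal-volume tubes of low-salt pH 4 buffer containing no additive, 25 µM EDTA, 25 µM peptide, or both premixed. The mixture is essential because stored peptide can be inhibited, probably by bound trace calcium, making a susceptible yeast look resistant. EDTA can restore killing.
2. Run Candida albicans alongside, including known active peptide with EDTA. This checks the stock and assay, since responses in spoilage species are not established.
3. Incubate about 10,000 cells per tube for four hours at 37°C, then plate. Confirm control survival, because some food yeasts tolerate this temperature poorly.
4. Calculate percent killing as 100 × (1 − treated count / control count). Pair peptide with buffer and the mixture with EDTA alone, because EDTA can inhibit fungi.
5. Repeat negatives with 50 µM EDTA and its own control before rejecting the stock or calling an isolate insensitive, as equimolar chelator may fall short.
6. Report both values, because killing that requires EDTA does not show that the peptide will work in food containing calcium.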